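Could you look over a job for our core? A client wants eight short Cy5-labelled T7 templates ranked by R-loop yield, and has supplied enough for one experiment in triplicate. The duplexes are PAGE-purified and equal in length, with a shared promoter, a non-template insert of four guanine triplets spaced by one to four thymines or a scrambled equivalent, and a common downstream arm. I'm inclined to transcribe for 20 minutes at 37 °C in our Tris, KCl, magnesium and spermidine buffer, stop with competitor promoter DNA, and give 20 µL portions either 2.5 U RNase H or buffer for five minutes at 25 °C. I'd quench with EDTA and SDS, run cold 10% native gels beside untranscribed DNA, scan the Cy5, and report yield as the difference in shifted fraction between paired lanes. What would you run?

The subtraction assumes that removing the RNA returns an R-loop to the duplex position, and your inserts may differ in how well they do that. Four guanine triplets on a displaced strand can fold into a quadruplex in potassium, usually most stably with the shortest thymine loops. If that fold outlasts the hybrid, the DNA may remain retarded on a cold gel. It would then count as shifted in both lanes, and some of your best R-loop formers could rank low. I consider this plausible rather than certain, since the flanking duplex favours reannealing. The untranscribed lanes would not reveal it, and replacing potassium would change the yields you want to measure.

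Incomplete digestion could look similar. Would a band that survived five minutes necessarily be anything other than an R-loop? Principles alone cannot settle that. Limited experimental evidence suggests that mild digestion usually clears the slower of two R-loop bands but leaves part of the faster one, particularly when the loops are shortest. Counting only sensitive material would penalise those inserts. Results vary with the laboratory and enzyme, so check yours by sampling one short-loop digest over time at both 25 and 37 °C.

The bands also need identifying independently of RNase H. Set aside a little DNA for transcription with 1 mM ITP and 4 mM GMP replacing GTP, which should abolish both R-loops. Beside it, run a quadruplex-only marker, cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200, which should sit just above duplex.

Then rank the templates by the sum of both verified bands divided by total Cy5 in the buffer lane, giving the client resistance as a separate figure.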